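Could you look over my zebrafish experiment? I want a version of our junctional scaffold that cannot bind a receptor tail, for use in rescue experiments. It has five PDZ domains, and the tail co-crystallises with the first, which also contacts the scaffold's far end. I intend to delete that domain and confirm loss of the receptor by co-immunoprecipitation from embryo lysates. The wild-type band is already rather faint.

Your deletion could bind more receptor than wild-type does. That end-to-end contact may keep the other PDZ domains hidden, which would explain the faint band. Below saturation, recovery roughly tracks accessibility divided by dissociation constant, summed across sites, so newly exposed domains can outweigh the missing one.

This is only a prediction, so before attempting rescues, compare both scaffolds per unit of captured bait and test each PDZ domain alone. If several bind, break the interaction by removing the receptor's motif instead. Destabilising the first domain carries the same risk as deleting it.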